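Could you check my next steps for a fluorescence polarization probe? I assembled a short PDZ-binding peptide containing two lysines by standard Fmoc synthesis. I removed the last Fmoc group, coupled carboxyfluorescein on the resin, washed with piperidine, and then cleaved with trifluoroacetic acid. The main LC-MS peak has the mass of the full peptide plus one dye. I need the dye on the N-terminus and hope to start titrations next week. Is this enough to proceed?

Go ahead and purify that peak as your N-terminally labeled probe. The order of your synthesis establishes the site.

A mass showing one label is ambiguous when an unprotected protein meets a reagent that merely prefers its N-terminus. Even 2-pyridinecarboxaldehydes can leave lasting adducts elsewhere, while the intended adduct can come off. That situation calls for trying several reagents on each protein. You coupled the dye before acid cleavage, when the lysines and other reactive side chains were still protected, so the terminal amine was the only amine available. The amide you formed is also stable in ordinary assay buffers. Comparing other labeling chemistries would gain you nothing.

The usual workup is enough.

1. Isolate the product by reversed-phase HPLC, taking care to remove free dye, which would lower the measured polarization.
2. Confirm the purity and mass of the pooled fractions.
3. Determine the concentration from fluorescein absorbance in mildly alkaline buffer.
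4. Freeze aliquots in the dark, then titrate the PDZ domain against a fixed, low concentration of probe.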